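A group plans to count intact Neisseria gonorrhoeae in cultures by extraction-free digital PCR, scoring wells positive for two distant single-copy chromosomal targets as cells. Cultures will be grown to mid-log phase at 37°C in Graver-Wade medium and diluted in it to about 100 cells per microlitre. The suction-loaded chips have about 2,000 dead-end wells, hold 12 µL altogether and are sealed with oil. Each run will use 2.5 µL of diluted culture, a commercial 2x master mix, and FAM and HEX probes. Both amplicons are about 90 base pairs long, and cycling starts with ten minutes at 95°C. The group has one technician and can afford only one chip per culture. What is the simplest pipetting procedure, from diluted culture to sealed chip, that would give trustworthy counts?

The obvious procedure is to mix culture with reagents, load and seal. It counts cells only if they stay intact until they reach their wells.

Crowding is no obstacle. Each run contains 2.5 × 100 = 250 cells, giving 250/2,000 = 0.125 per well, which Poisson correction handles. Ten minutes at 95°C should open gonococci, and short amplicons favour amplification from crude material. Fragmented DNA already in the culture should mostly give single positives, whose frequencies allow correction for chance pairing. Unseparated diplococci will count once under any procedure.

Premixing is harder to defend. Gonococci autolyse readily, and a commercial master mix is typically alkaline and may contain detergent. Each cell also carries several chromosomes. Early lysis could therefore separate the targets and lose counts, or scatter long DNA molecules and inflate them. This is an inferred risk, but one chip per culture could not distinguish it from lysis in the culture itself. Adding cells last would shorten the exposure without removing it.

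Dead-end wells offer an alternative, because cells drawn in first should stay put while reagent follows. Lysis then does no harm. The cost is one extra loading step and a risk that the sample distributes unevenly, leaving some wells short of reagent.

The recommended procedure is therefore sequential loading. Prepare 6 µL of 2x mix with 3.5 µL of primers, probes and water. Draw in the 2.5 µL of freshly diluted culture, follow immediately with the reagent without admitting air, and finish with oil. The aqueous total is 2.5 + 6 + 3.5 = 12 µL.

This should give mostly double-positive occupied wells, with moderate confidence because filling depends on chip geometry. Before committing cultures, spend one chip on dyed medium to confirm that both liquids are shared evenly among the wells.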